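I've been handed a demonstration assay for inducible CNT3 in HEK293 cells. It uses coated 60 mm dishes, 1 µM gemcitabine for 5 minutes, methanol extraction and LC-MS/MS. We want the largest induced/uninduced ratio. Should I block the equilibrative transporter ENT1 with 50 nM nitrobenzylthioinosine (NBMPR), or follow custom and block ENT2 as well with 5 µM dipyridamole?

Closing a two-way route while measuring what's left inside makes me pause, since reduced escape can pass for increased entry. To spoil a ratio, though, it must raise the controls proportionally more than the induced cells. That happens with uridine: dipyridamole doubles the induced signal and nearly quadruples the control, possibly by retaining the cells' own supply, so NBMPR is preferable there.

My substrate is gemcitabine, which cells don't make. At this concentration and time in these cells, blanks are negligible and dipyridamole doesn't raise the control. The inhibitor should follow the ratio for the substrate in hand, and here that approaches forty with dipyridamole, against the mid-twenties with NBMPR. I'll use 5 µM dipyridamole in both groups as usual.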